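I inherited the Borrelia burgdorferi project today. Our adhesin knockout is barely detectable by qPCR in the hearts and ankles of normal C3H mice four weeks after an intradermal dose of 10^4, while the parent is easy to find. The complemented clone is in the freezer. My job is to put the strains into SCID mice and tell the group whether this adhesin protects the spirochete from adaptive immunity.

Above all, I need to titrate in the SCID mice themselves, starting with both strains at 10^3 and 10^4. In such a permissive host, our usual dose could let a poor colonizer catch up, and I would wrongly credit immune evasion. Support for that effect is slim, so my pilot has to show whether it applies here.

I want a dose that separates the strains while the parent infects dependably, well above the qPCR limit. I'll confirm it in fresh groups of about ten, with the complemented clone, and write up every dose even if none separates them.

To size the immune contribution, I'll need normal mice at those same doses. I'll subtract mutant from parent mean log10 burden and test strain by host at each dose, treating gaps with undetectable mutant as minimums. I'll also take inoculation-site skin from normal mice on day three, and serum later, to see whether infection ever took hold.

If the SCID defect persists, the adhesin does something independent of adaptive immunity, though it might aid evasion too.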